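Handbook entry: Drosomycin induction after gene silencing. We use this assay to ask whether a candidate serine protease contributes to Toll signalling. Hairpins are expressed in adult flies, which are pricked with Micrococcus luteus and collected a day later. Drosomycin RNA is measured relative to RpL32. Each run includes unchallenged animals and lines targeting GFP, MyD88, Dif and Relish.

1. Keep Relish as the Imd comparison. It can fail in that role in Spätzle-stimulated S2 cells, where the Drosomycin reporter needs both Relish and Dorsal. These samples are adults, whose main Toll effector is Dif.
2. Express normalised Drosomycin as a percentage of the challenged GFP value, so that all lines share a reference.
3. Check that MyD88 and Dif silencing reduce induction while Relish silencing largely spares it. Even the S2 finding varies between labs, so rely on your own controls.
4. Score candidates resembling MyD88 as likely Toll components, because the usual reading applies.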